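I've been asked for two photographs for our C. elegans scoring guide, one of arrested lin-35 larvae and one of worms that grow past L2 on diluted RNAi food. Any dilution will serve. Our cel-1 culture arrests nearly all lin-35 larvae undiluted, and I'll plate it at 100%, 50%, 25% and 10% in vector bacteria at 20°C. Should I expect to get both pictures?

These are coarse steps down from a nearly complete response, and an outcome that hangs on a threshold can vanish between two of them. That may well happen here. Arrest on cel-1 can fall to a few percent with only a third of the culture replaced, probably because knockdown was barely adequate to begin with.

Missing that interval would matter if I needed a dose that separated lin-35 from a still more sensitive strain. But I need only an example from each side, and it makes no difference to the photographs where the change occurs or how abruptly.

So I expect both pictures, with arrested larvae at 100% and mostly growing worms on the diluted plates. I'll seed the series as planned and photograph the clearest pair.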